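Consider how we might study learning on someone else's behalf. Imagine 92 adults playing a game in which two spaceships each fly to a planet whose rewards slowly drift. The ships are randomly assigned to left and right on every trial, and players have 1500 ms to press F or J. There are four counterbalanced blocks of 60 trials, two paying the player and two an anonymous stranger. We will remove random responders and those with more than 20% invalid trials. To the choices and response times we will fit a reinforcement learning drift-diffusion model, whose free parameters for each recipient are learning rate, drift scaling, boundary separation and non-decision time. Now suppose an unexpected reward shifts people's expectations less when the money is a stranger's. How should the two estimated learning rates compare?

Let's write down the update: the new expectation equals the old one plus the learning rate times the surprise. A smaller shift for the same surprise is, by definition, a lower learning rate. We then need to ask whether anything between the screen and the fit would hide or reverse it.

We can start with the keys and ships. People might lazily repeat F or J for a stranger, but the ships change sides at random, so that habit favours neither ship. It mainly adds noise and lowers drift scaling. Repeating a ship is different, because our model has no stickiness term and could interpret persistence as slowly changing values. Extra repetition for the stranger would tend to exaggerate the real difference we have supposed. To erase it, we would need a comparably large opposing bias, such as more repetition for oneself, and nothing here suggests that.

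Next come the rewards. Could slower learning be absorbed by drift scaling, since both can weaken preferences? The drifting payoffs keep people updating, which helps separate them: learning rate sets how far back rewards matter, while scaling sets how strongly the resulting values drive choice. With 120 trials per recipient, individual estimates will be imprecise, but the average direction across 92 people should survive.

Finally, we have the deadline and exclusions. The cutoff trims slow responses, but 1500 ms is ample for most choices between two familiar ships, and trimming mainly affects the timing and drift parameters. Excluding a participant removes both conditions together. That might shrink the gap if the least motivated people go, but is unlikely to reverse it.

We should therefore expect the estimated learning rate to be lower for the stranger than for oneself on average, though not in every person. Refitting with ship stickiness would help check the size of that difference, without changing the predicted direction.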